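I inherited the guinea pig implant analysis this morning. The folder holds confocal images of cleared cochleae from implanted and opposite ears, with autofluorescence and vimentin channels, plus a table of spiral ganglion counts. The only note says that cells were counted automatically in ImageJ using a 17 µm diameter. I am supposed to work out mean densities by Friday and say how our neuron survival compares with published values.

A quick average could overstate our neuron densities by some 60%, and I might mistake that for excellent survival. The diameter alone cannot reassure me. If these counts came from ITCN, I need to know which one, because the official ImageJ copy reportedly has no threshold option and stays at 0.0.

I will open the installed plug-in and look. I will also calculate 10,000 × count / area in µm² for the unimplanted ears. They should average around 20, and anything above 30 would strengthen my suspicion.

Since I have the images, my best remedy is a rerun in the UC Santa Barbara version at 0.1, leaving out sections shadowed by the electrode. Should that prove impossible, counts made at 0.0 can be scaled by 0.63, though only for a rough whole-cochlea figure. That value is not well established. I will ask for blind hand counts of the same areas from each turn and prefer our own ratio of manual to automated totals.

Before comparing with any paper, I must find out its version and threshold and write down ours, including any scaling.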